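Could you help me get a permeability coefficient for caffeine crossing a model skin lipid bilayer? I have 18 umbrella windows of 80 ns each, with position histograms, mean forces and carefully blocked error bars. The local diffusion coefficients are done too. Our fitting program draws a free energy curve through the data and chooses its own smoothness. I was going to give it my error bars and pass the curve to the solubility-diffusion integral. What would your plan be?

Histogram free energies and mean forces depart from a fitted curve through model mismatch as well as sampling error. Blocking measures only the latter, so fixing the noise there can collapse the learned length scale and distort the barrier, which permeability depends on exponentially.

Fit a Gaussian process with covariance C = K + blockdiag(σf²I, σd²I), where K covers values and derivatives, σf is an unknown histogram noise and σd an unknown force noise. Marginalize the window offsets, and sample both noises together with the kernel's length scale and amplitude. Expect them to exceed your error bars. Then evaluate your integral over sampled profiles, each zeroed in water.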